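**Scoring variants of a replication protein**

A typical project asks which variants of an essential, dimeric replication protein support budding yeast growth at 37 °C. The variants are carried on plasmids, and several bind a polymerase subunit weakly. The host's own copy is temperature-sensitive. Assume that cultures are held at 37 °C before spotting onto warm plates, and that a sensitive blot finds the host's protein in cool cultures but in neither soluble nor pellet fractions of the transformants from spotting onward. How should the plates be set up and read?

The choice of procedure depends on whether the host's protein remains during the assay. In temperature-sensitive yeast, a weak binder can appear less capable than it does after that protein is depleted. Evidence for this is limited, and the explanation could be competition for the partner or heat sensitivity of the variant. A lingering subunit can also make a defective variant of a dimeric protein look healthy, apparently by assembling with it. Because laboratories obtain different results, important scores should be checked in one's own system with the resident protein absent.

In this project, that condition is already met. The blot can detect the host's protein and shows that it is gone throughout the assay, including from the insoluble fraction. The strain can be treated as a null at 37 °C, and ordinary complementation is sufficient.

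1. Pick several independent transformants for each variant, for wild type and for empty vector. Use the same vector and promoter throughout.
2. Grow them in selective medium at the permissive temperature, then give them the same warm incubation used for the blot.
3. Adjust the cultures to equal density and spot tenfold dilutions on prewarmed selective plates. Include both controls on every plate.
4. Incubate at 37 °C. Keep the medium and timing the same as those under which the protein was shown to be absent.
5. Confirm that wild type grows and empty vector does not. Then score each variant as giving good, weak or no growth relative to wild type.

These scores describe function at 37 °C. A variant that fails might work in cooler cells, but that would not alter the answer to the question posed. There is no need to construct another host. Accept both the good and the poor scores, and report them with the assay temperature.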